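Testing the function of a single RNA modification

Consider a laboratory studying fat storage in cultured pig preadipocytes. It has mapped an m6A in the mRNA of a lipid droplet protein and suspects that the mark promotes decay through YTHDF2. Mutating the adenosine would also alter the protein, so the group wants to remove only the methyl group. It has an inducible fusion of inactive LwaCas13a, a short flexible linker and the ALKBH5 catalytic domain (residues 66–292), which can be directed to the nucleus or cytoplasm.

The governing rule for this editor is that the spacer should pair across the methylated base. ALKBH5's preference for single-stranded RNA suggests the opposite, yet a guide lying even 3 nt away may achieve nothing. Reach is a property of the whole construct. Full-length ALKBH5 on dCas13b can act at a distance, whereas the isolated domain may bind RNA too weakly to do so. How it reaches a covered base remains unexplained.

1. Designate the methylated adenosine as position 0 and select a unique 28-nt window that includes it, by default −14 to +13. The reverse complement of this window is the spacer.

2. Where possible, compare two or three overlapping windows and retain the most effective, since no optimal position is established. Flanking guides serve only as likely negative controls.

3. Choose the cytoplasmic editor for questions about YTHDF2-mediated decay. A nuclear editor may remove the mark without raising abundance.

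4. Allow about 24 hours after induction, then perform SELECT, in which m6A hinders probe elongation and ligation ahead of qPCR. For each sample, subtract the Ct of an unmethylated position on the same transcript from the Ct of the target. Subtract the uninduced difference from the induced difference to obtain ΔΔCt. Relative product, 2^(−ΔΔCt), rises as methylation falls. Removal is normally partial, and MeRIP can understate it by pooling adjacent sites. Assay close neighbours individually.

5. Include a non-targeting control and pair the working guide with the inactive H204A fusion. A bound editor can itself obstruct the reader, so a fall in input-normalised RIP signal indicates an effect of demethylation only insofar as it exceeds the fall with H204A.

Direct evidence for the narrow window is limited, and comparing overlapping with flanking guides will check it in pig cells. Any change of Cas13, linker or enzyme calls for fresh tiling.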